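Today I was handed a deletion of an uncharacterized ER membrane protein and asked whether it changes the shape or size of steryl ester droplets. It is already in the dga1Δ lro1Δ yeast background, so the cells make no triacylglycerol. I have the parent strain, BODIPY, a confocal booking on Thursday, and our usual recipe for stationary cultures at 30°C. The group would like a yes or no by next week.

Ordinarily I would image those 30°C cultures, but their droplets will be so scarce and small that even losing seipin looks mild. I could easily miss a real defect. I will instead inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1 and shake for 24 hours at 37°C, which raises steryl ester content and droplet number. I will include sei1Δ and a 30°C set, check viability, and compare whole diameter distributions. My answer can be no only if warming gives the parent more droplets and sei1Δ is plainly abnormal.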